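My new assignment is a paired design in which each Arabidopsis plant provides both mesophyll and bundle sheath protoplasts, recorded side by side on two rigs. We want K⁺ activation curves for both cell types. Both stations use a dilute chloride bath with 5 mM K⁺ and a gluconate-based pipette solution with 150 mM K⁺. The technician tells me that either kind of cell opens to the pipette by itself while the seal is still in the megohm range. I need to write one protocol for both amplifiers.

Arabidopsis leaf protoplasts that become whole-cell without a gigaseal often fail under a sustained negative hold, with inward current increasing until they are lost. My instinct to wait near E_K could therefore cost me one or both halves of many pairs. The holding command matters most, and on both rigs it will be 0 mV.

1. I will set it before contact, because I cannot predict break-in.
2. I will let the current diminish and become steady, which normally needs no more than ten minutes. Increasing inward current warns me that a cell is failing.
3. I will measure input resistance and access using small steps, since a poor seal passes hardly any current around zero.
4. I will run one-second commands from +120 to −160 mV at 20 mV intervals. The cells tolerate short negative pulses, and the positive ones are needed to close the channels. Each ends in a 30 ms ramp from +70 to −70 mV.
5. I will go back to 0 mV for 20–30 seconds between sweeps. Leak subtraction stays off, because about two-thirds to nine-tenths of the AKT2-like conductance may be active there.
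6. I will calculate our junction potential and correct the voltages. With solutions like ours, a zero command may really be about −23 mV.
7. After confirming that each ramp current is linear, I will divide its slope against voltage by membrane area and fit each cell with G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]). V is the corrected step voltage, G_b is background including leak, G_max is the plateau, z is gating charge, and V½ is the midpoint.
8. I will find the reversal potential from the ramps' intersection and check that extra bath K⁺ moves it positively. A value near −30 mV would imply that other ions also pass.

The basis for this hold is one laboratory's work with protamine-coated pipettes, with no known mechanism or voltage threshold. Before adopting anything more negative, I would compare drift and survival in pilot cells on each rig.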